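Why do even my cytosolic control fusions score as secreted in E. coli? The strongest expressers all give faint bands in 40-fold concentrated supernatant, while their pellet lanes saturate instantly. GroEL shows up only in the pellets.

You are most likely seeing a little ordinary lysis. With strong expression and 40-fold concentration, even 0.1% release can give a band, while GroEL may stay below its antibody's detection limit.

- Run the supernatant beside pellet dilutions representing 0.1%, 1% and 10% of the same culture volume, and probe for both tag and GroEL without saturation. This gives the fraction released and shows how much lysis GroEL could reveal.
- Exclude carried-over cells by spinning twice and passing the medium through a low-binding 0.22 µm filter before concentrating.
- If release exceeds about 1%, reduce induction and harvest earlier, since overexpression can make cells leaky.

Score a fusion as secreted only when its released fraction clearly exceeds that of a similarly expressed cytosolic control.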